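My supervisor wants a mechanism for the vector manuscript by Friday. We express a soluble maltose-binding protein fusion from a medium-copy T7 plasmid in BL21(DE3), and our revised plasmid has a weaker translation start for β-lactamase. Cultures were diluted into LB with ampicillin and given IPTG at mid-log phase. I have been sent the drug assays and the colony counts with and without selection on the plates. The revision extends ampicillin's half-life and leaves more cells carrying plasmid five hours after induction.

The usual argument would be that less enzyme leaves more ampicillin, which holds back plasmid-free cells for longer. Its flaw is that the same edit also makes the plasmid cheaper to carry. In cultures like ours, essentially the whole retention gain can appear with no ampicillin present. More repeats in ampicillin would never reveal that.

So I need eight conditions: two plasmids, with or without ampicillin, with or without IPTG. The induced, antibiotic-free pair matters most. I expect the uninduced cultures to hold their plasmids well, since induction is usually what gives empty cells their advantage.

I'll plate replicates at induction, at two, five and eight hours, and after a night's growth. I mustn't rely on the last point, when empty cells may have taken over both cultures.

Before that, I'll test the plates against the bare host and both carriers. Our standard 100 µg/mL could kill revised cells, so I'll try 20 µg/mL. Retention is then the count on ampicillin agar divided by the count on plain agar.

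For each time and broth, gain = revised retention − original retention. A similar gain in both broths rules out longer selection as the explanation. A reduced or absent gain in drug-free broth means selection probably contributes.

Then I'll check the timing against the actual period that ampicillin stays above our host's minimum inhibitory concentration. I should expect roughly one to a few hours from dilution, which leaves much of production unprotected. Calculating that period from a half-life could mislead me badly.

If the control isn't finished by Friday, I'll present reduced marker burden as our leading hypothesis and slower drug breakdown as a separate observation. If the gain survives, I can call it independent of selection and probably due to burden. Faster growth, higher yield and lasting stability would each need their own evidence.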